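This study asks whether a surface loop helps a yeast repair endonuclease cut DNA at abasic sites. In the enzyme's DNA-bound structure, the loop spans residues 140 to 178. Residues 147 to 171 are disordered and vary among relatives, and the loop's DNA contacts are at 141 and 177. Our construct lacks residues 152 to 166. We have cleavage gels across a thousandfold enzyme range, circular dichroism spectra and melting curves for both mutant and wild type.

The analysis will compare the deletion directly with wild type. Such a comparison can overstate a loop's role when the cut also removes an ordered boundary residue that positions the substrate. Here, both endpoints lie five residues inside the disordered, variable stretch, and both DNA contacts are retained. There is no deleted hinge to restore, so the existing proteins answer the question.

We will first compare spectra and melting curves to confirm that the mutant is folded at the assay temperature. We will then plot the fraction of DNA cleaved against the logarithm of enzyme concentration and estimate the concentration giving half cleavage. The effect will be reported as the mutant's concentration divided by that of wild type, with uncertainty from replicate titrations.

If a folded mutant needs clearly more enzyme, we will conclude that the loop's body probably contributes to cleavage. If the ratio is close to one, we will report residues 152 to 166 as dispensable. Either conclusion will apply to this substrate and these conditions.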